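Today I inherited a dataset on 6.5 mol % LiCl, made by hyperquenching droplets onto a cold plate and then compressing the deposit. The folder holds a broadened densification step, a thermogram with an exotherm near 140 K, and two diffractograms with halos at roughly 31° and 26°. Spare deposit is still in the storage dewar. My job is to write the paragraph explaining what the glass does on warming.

The concentration catches my eye, because hyperquenched LiCl seems to lose its polyamorphic signatures at around 5 mol %. Ours may simply relax as it becomes mobile, which would explain everything in the folder. That boundary is thinly supported and other labs' results differ, so I need to check.

I will pressure-anneal spare deposit (175 K at 1.9 GPa, release to 0.15 GPa at 140 K, quench), alongside water and a concentrated reference. Then I will scan at 30 K/min to just beyond the exotherm, avoiding crystallization, hold near 128 K for 30 minutes, cool and rescan.

A big rescan step would not decide it. What counts is whether the first scan has lost the separate glass transition near 120 K. If that survives, polyamorphism is back in play. If both scans show only the concentrated reference's large step at 140–142 K, I will look for confirming smooth drift in diffractograms spaced 2 K apart.

For now my draft will report the shift and provisionally attribute it to continuous relaxation toward the ambient-pressure structure, without excluding a hidden sharp component.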